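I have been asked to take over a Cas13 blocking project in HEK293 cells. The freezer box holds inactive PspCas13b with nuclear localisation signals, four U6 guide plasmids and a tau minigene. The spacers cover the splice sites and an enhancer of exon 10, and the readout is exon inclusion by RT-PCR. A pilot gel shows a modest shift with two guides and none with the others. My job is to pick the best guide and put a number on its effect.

Weak blocking with U6 guides makes me ask where the binding has to happen. U6 guides are largely retained in the nucleus. If I were covering a start codon or a miRNA site, that could leave cytoplasmic Cas13 without enough guide, even with an export tag on the protein. I would then use a U1 cassette with a starting adenosine, no Sm site or stem-loop 4, and the native downstream region and 3′ box, to obtain capped, exported guides.

Here, though, I am blocking splicing. The pre-mRNA is nuclear, the protein is directed to the nucleus, and U6 keeps the guide there as well. Everything is already in the right compartment, so I will use the existing design. Differences among the four guides could easily reflect their positions and how accessible those sites are.

First, I will sequence the plasmids and check that the spacers match the minigene's pre-mRNA, including any intronic portions. I will also look for runs of thymidines that could end U6 transcription early.

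Second, I will transfect each guide with fixed amounts of protein plasmid and minigene, in three independent experiments. A non-targeting guide will give me the baseline, and guide-only wells will show whether the effect needs Cas13.

Third, I will harvest RNA at about 48 hours, treat it with DNase and amplify with minigene-specific primers flanking the exon. I will keep the cycle number below saturation and include a control without reverse transcriptase.

Fourth, I will calculate percent inclusion as 100 times the included product divided by the sum of included and skipped products. I need molar amounts for this, because the longer band binds more dye.

Finally, I will report each guide's change from baseline with its uncertainty and choose the largest reproducible shift. If all the shifts are small, I will tile more spacers around the better two, still under U6.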